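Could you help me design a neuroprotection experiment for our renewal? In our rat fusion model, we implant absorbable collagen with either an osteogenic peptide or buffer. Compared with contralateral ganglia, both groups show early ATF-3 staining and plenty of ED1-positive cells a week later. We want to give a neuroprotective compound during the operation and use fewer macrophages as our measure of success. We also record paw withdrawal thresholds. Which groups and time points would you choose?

The standard plan would compare compound with placebo in implanted rats, treating macrophages as a readout of operative damage. That could make a useful compound look ineffective, because buffer-soaked collagen can itself recruit macrophages to ganglia and nerves, probably without contact. Your ATF-3 staining does not exclude this. Surgery without collagen can induce as much ATF-3 with a smaller macrophage response.

I would validate the endpoint first, particularly as little is known across collagen products.

1. Run surgery alone, buffer sponge and peptide sponge with identical dissection, keeping your contralateral baseline.

2. Collect at days 1, 3 and 7 for early ATF-3, inflammatory transcripts and later ED1 density in ganglion and nerve.

3. Subtract baseline from surgery alone, surgery alone from buffer, and buffer from peptide. The middle difference is the implant's contribution.

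4. Compare macrophage timing with withdrawal thresholds. Cells arriving after sensitivity fades, without inflammatory gene enrichment, may be resorbing material or repairing tissue.

If the implant contributes substantially, judge your compound on ATF-3 and behavior, and test its effect on surgical recruitment in sponge-free animals.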